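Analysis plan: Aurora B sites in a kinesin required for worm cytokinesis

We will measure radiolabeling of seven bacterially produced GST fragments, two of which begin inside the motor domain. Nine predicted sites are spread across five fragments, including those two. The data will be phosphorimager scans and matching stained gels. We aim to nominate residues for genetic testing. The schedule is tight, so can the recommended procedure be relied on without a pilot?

Every negative fragment with predicted sites will be reassayed beside a shorter piece that retains them before its region is ranked. A single pass could lose candidates, since Aurora B can efficiently label part of a kinesin fragment that is itself negative.

1. Boundaries will follow the clusters of predicted sites. Folded full-length protein will be included if obtainable.

2. Each long and short pair will be run together at matched loading with Aurora B and INCENP. Every run will contain a known substrate and kinase-dead, tag-only and no-substrate controls. Because the kinase labels itself, a band will count only if all three controls lack it.

3. When both pieces label, we will retain the region and treat the initial assay as suspect. When neither labels but the known substrate does, we will demote the region without excluding it. When only the short piece labels, we will retain the region.

4. Labeling by another kinase will not validate a negative. Aurora A can label a fragment that Aurora B misses despite labeling its shorter piece.

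5. Residues will be assigned by mass spectrometry or alanine substitution and reported as candidates pending evidence in native protein.

6. Candidates will not be selected on signal strength alone. Alanine and glutamate versions will be tested in a null background. If both are expressed and fail where wild type rescues, we will conclude that the residue matters, without inferring phosphorylation.

The controls, the use of INCENP and the rules for interpretation can be adopted without a pilot. What cannot be assumed is that shortening will reveal labeling in our constructs. The effect rests on one fragment pair, its cause is unknown, and there is no generally suitable length. The paired assay is itself the check, so we will proceed without a separate pilot and schedule the shorter constructs as part of the main screen.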